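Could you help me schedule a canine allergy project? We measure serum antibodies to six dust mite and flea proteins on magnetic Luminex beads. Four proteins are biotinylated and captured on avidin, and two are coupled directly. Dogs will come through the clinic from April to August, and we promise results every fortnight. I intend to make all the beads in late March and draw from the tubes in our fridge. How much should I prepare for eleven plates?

Prepare fourteen aliquots of 60,000 beads per region, which covers your plates, a storage check and a spare. Each supplies 96 wells at 500 beads per well with 25% excess.

More importantly, freeze them at −80°C as soon as loading and blocking are finished. Over weeks in the fridge, less stable antigens, particularly biotinylated ones, can gain or lose signal. That could resemble a seasonal response, and one correction per plate cannot undo changes in opposite directions.

Use PBS at pH 7.4 with 0.1% BSA, 0.02% Tween-20 and 0.05% sodium azide, and exclude light. Glycerol is unnecessary.

Evidence for freezing is limited and comes from viral proteins, so check your allergens. Leave one set refrigerated, and after 24 hours compare it with a thawed set using triplicate dilutions of dog serum reactive to all six. Look for overlapping curves and a coefficient of variation between conditions generally under 10%. Couple any failing allergen fresh in small batches.

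Thaw one set each fortnight, never refreeze, and chart freshly thawed control serum on every plate. Finish within six months, a provisional limit.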